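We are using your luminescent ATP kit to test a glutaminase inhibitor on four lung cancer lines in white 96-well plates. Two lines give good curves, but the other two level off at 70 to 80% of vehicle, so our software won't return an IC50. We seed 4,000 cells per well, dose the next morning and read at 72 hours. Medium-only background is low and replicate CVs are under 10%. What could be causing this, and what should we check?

Most likely, those two lines are only partly dependent on glutaminase, which is common in lung cancer panels. Your low background, tight replicates and two good curves suggest that the kit and compound are working. If the response never reaches 50%, report the IC50 as greater than your top dose, along with the maximum inhibition, and don't force the bottom of the fit to zero.

Before calling them resistant, check these possibilities in order:

1. The medium may be letting them bypass the block. Pyruvate can blunt glutaminase inhibition, so compare formulations and retest in one pyruvate-free medium with fresh 2 mM glutamine, ideally using dialysed serum.

2. The controls may be growing too little or too much. These inhibitors often just slow growth, so a slow line can arrest completely and still read 70% of vehicle, while confluent controls let treated wells catch up. Read a spare plate on dosing day and try 1,000, 2,000 and 4,000 cells per well. Aim for at least two doublings, extending to five or six days if needed.

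3. ATP may not be tracking cell number. Dense wells can exceed the linear range, and metabolic inhibitors can change ATP per cell. Check a cell dilution series and compare with counts or crystal violet in a clear plate.

The quickest way to separate these is to run both lines and one sensitive line with vehicle, your top dose, 1 µM CB-839 as a reference inhibitor, glutamine-free medium and 1 µM staurosporine. Staurosporine should remove most of the signal, confirming that the assay can register killing. Treated wells that stay at the dosing-day value indicate arrest. Continued growth with both inhibitors supports resistance, especially if the cells also tolerate glutamine withdrawal.

If it remains unclear, measure intracellular glutamate after 4 to 24 hours of treatment. A clear fall with continued growth shows that the drug reaches its target and the cells cope without it.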